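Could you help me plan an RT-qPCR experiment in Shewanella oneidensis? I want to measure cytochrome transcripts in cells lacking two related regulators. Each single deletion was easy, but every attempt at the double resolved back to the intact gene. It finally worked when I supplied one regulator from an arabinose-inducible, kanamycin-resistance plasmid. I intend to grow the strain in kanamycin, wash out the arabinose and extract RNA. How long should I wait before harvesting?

Washing out inducer is the customary move, but no waiting time eliminates promoter leak. A little regulator could make your double look like a single mutant, while kanamycin and plasmid burden could push transcripts either way. Your construction trouble might reflect only biased recombination or slightly slower growth, so first see whether the strain can live without the plasmid.

1. Freeze the current strain.
2. Start several independent cultures in LB without kanamycin or arabinose. Dilute them 1:1,000 daily, about ten generations, for several days. Passage wild type carrying the same plasmid alongside them.
3. Plate for single colonies at every transfer and replica plate with and without kanamycin. Save the earliest sensitive clones.
4. Verify both deletions and plasmid loss by PCR, including primers within the supplied gene.
5. Sequence the genomes of the parent, the frozen intermediate and the cured clones. Agreement among clones is insufficient, because all inherit anything that arose during construction.
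6. If another gene is mutated, supply it intact to the cured strain, confirm expression and measure growth. Poorer growth suggests suppression, while unchanged growth argues against a loss-of-function suppressor. Also disrupt that gene alone in the parent and measure your cytochrome transcripts. Negative results make a contribution less likely without excluding it, so report the full genotype.
7. Extract RNA from the verified double, both singles and wild type, all plasmid-free, at the same growth phase and without kanamycin or arabinose. Record growth curves too.

If the double keeps a plasmid that wild type readily loses, or the cured clones are very sick or rely on suppressors, use your washout. In that event, measure the remaining regulator to choose a harvest time and describe the cells as depleted.

The evidence for this approach is narrow and includes no direct comparison with depletion. Your own passages and sequencing will have to establish whether this particular mutant is viable.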